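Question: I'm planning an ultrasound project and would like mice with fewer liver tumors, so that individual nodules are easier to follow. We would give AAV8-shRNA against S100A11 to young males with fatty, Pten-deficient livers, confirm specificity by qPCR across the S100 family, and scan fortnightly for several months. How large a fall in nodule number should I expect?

Best answer: You're forecasting from the intended target alone, with only transcripts to show that its relatives are untouched. During a long knockdown, a second protein can dwindle while its message persists. If the two influence an outcome in opposite directions, their losses may cancel.

S100A10 could do that to your counts, since silencing it increases tumor numbers in fatty liver. Expect perhaps half the tumor volume, but don't count on fewer nodules. An unchanged count wouldn't show that S100A11 is irrelevant to tumor formation, although masking remains a hypothesis.

Long-term S100A11 knockdown can partly deplete S100A10 protein in these livers, and both qPCR and short culture experiments can miss it. Findings on S100A10 vary between labs, even on whether its loss raises or lowers fat, so test your own colony. Blot both proteins with paralog-specific antibodies, alongside qPCR, in seven or eight treated livers and as many controls at one month, then repeat at the endpoint. Record nodule number and volume separately. If S100A10 is down, add a group silenced for it alone, and score both fat and tumors there.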